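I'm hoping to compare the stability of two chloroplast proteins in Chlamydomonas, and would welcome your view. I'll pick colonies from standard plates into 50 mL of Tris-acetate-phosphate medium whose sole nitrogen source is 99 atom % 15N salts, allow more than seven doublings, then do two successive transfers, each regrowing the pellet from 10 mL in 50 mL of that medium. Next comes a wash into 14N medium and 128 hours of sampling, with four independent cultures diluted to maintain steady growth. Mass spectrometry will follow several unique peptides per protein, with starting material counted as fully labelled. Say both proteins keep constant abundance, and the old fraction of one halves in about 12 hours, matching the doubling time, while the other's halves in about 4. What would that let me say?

If I imagine getting this wrong despite tidy replicates, I first suspect the assumption that the starting material was fully labelled. But seven doublings plus two fivefold regrowths give nearly twelve doublings, leaving roughly 0.03% of the original nitrogen. Tris isn't an appreciable nitrogen source, and any trace ammonium from the metal stock would shift the starting isotope envelope slightly without changing the decay rate.

Next I wonder whether recycled 15N could make new protein look old, falsely stabilising the slower one. That would require new peptides to be almost entirely heavy for hours. With abundant external 14N ammonium, they should instead be light or partly labelled, and distinguishable from the old envelope.

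That leaves growth, which alone halves the old fraction every 12 hours. At constant abundance per unit biomass, I can subtract that rate, giving 1/4 − 1/12 = 1/6 per hour for the faster protein, best fitted over roughly the first day.

I would say that one protein is degraded with a half-life of about 6 hours, while the other shows no degradation detectable above growth dilution. The second is clearly much more stable under these conditions, with a half-life well beyond 12 hours, but I could give only a lower bound, set by the precision of the growth and labelling rates.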